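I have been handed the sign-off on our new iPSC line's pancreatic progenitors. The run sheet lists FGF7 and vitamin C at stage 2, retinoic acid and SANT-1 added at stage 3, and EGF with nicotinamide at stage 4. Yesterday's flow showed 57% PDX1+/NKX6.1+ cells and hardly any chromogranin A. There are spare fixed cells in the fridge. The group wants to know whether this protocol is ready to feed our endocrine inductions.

I see no BMP inhibitor listed, so that 57% could include cells running an intestinal program. Scarce early endocrine cells don't reassure me either. I'll co-stain the spares for PDX1, NKX6.1 and CDX2, gate against definitive endoderm, and calculate what fraction of double-positives express CDX2. Whole-culture CDX2 won't do, since productive cultures can have it in NKX6.1-negative cells.

If the fraction is large, I'll try 50 ng/mL Noggin across stages 2–4. Brief early LDN193189 can lower CDX2 without helping differentiation, so my signature waits for C-peptide+/NKX6.1+ yields from parallel inductions.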